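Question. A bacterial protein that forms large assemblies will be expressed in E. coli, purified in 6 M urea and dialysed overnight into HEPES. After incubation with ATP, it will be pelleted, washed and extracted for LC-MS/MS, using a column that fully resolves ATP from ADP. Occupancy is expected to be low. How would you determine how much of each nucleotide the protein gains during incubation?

Model answer. ATP fragmenting to ADP in the ion source is the familiar concern, but these compounds elute separately, so the fragment cannot be misassigned.

The harder problem is that we want a gain, while the method recovers everything in a retained fraction. Such a fraction may hold material of another origin, and the smaller the intended component, the worse the overestimate. In detergent extraction of drugs from plasma, for example, high salt can leave a watery layer beneath the detergent, which survives decanting and is counted as extract.

Here the extra material would be nucleotide that entered the tube with the protein. It would inflate binding, and any ADP would resemble product. One might expect urea and dialysis to remove it, but at least one protein keeps traces of both nucleotides, apparently from E. coli. An ATP-only blank cannot reveal them.

I would therefore run four incubations: protein with ATP, the same batch without ATP, ATP alone and buffer alone. After identical washing, I would measure recovered protein and extract in 80% methanol with labelled internal standards. For each nucleotide:

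Total occupancy = (protein with ATP − ATP alone)/monomer.

Baseline = (protein without ATP − buffer alone)/monomer.

I would report both, accepting their difference as a gain only if it exceeds replicate uncertainty.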